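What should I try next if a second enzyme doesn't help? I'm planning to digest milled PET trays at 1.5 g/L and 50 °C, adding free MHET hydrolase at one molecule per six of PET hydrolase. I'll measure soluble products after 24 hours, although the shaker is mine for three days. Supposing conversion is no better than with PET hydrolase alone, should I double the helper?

Best answer: You may be judging a remedy before the problem it treats has fully developed. Removing an inhibitor gains little while there is little to remove, but the remover can get in the way from the outset. Here the inhibitor is the intermediate MHET, and a one-day reading may catch mostly the helper's drawbacks. Doubling it could look worse still, and persuade you to give up.

Extend the time first. Free helper can slow depolymerization even at low doses, so conversion falls with dose on day one despite purer product, and a middling dose wins only around 48 hours. Not every lab sees this, so check it. Run helper-to-hydrolase ratios of 0, 1:6, 1:3, 1:2 and 1:1, and compare summed products every 12 hours to 48, or longer if the curves are still closing. Include a catalytically inactive helper, which should also depress conversion if interference is responsible.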